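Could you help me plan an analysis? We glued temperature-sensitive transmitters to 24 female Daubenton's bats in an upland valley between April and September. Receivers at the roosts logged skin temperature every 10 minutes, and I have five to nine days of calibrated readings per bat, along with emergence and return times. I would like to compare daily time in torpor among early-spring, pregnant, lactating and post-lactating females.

Give each bat a cutoff based on readings taken when she was really warm. Pool all her valid readings across the tracking period, since any one day may lack a warm spell, and calculate:

Cutoff = her 80th percentile − 3°C.

Draw both lines on her trace and confirm that the percentile lies among warm readings. It will do so only if she was warm for more than about a fifth of the record. A cutoff in the twenties, or a long cold stretch scored as normal, means the rule has failed for her. Compare cutoffs among classes too.

Avoid anchoring on the mode or the reading before emergence. At a cool site, bats can stay cold for days and may leave without ever registering warm skin. Either anchor can then lower the cutoff and hide torpor, especially in early-spring and post-lactating females, which would distort your comparison.

Once the cutoffs are checked, proceed as follows.

1. Define each day from the final return to the next emergence, or from midnight to midnight if she stays in overnight.
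2. Drop days missing more than 60 minutes.
3. Score a bout wherever at least two consecutive readings fall below the cutoff.
4. Sum the bout minutes for each day, and record the daily minimum skin temperature.
5. Keep bats whose anchors failed, but report their durations as lower bounds.
6. Repeat the comparison with a higher percentile, with other margins, and without those bats. See whether the minima, which need no cutoff, support the same class differences.

The last two steps are sensible but untested, and the percentile and margin have not been physiologically validated. No percentile will help a bat with no warm readings. Skin can also differ from core temperature by several degrees, so a firmer threshold would require simultaneous core or metabolic measurements.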